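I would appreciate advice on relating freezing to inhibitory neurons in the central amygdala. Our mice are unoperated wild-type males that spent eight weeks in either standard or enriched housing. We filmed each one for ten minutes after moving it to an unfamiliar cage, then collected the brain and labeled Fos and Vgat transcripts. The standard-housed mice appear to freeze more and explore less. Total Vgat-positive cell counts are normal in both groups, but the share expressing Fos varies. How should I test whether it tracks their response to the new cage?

A conventional behavioral and cell-count analysis will do. Freezing after a cage change can conceal seizures when central amygdala inhibitory neurons have been chronically destroyed, and such experiments need video-EEG. Your mice have no lesion and retain those cells, so score their freezing in the normal way.

First, code the videos and slides so that scoring is blind. Define freezing beforehand, for example as at least one second without movement other than breathing, and express it as a percentage of the session. Measure distance and rearing too.

Next, count cells at matched anatomical levels with fixed thresholds. Divide double-labeled cells by all Vgat-positive cells to obtain one value per mouse, and check that the delay to tissue collection was consistent.

Compare housing groups on both measures, accounting for shared cages. Then model freezing against the Fos fraction with housing included, so that a group difference does not masquerade as a relationship among individuals. Report the slope and its confidence interval as an association between neuronal activation and the response to novelty.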